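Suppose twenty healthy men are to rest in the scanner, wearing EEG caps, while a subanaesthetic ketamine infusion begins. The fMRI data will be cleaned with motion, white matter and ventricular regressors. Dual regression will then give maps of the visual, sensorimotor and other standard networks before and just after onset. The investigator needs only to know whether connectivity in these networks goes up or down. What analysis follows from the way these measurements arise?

Each voxel's time series is a sum of network activity, movement, physiology and other noise. Cleaning subtracts whatever the nuisance regressors explain, so every connectivity estimate is built from the remainder.

If a drug changes the noise as well as the neural activity, different remainders can give different drug contrasts. That happens for node-to-node Pearson correlations early in ketamine: significant changes are mostly increases after conventional regression and mostly decreases after independent component analysis (ICA) denoising.

Here, however, the estimate comes from dual regression, and only its direction is wanted. That analysis gives decreases under ketamine with or without ICA. They are generally stronger and more widespread with it, but strength and extent are not the question. Whether ICA removes artefact or neural signal, the answer is the same.

So clean the scans as planned. Regress the network templates against each period's images to obtain time courses, then regress those time courses against the voxel data to obtain individual maps. Test infusion against baseline within participants, and report the direction, expecting a decrease.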